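A malaria researcher would naturally assume that once a drug and detergent have emptied the standard marker from a parasite's cytosol, the other cytosolic proteins have left too. Yet some need a much higher drug dose, for reasons unknown, and can be wrongly assigned to organelles.

An immunologist may similarly trust an antibody that detects a receptor variant on donor cells, then miss the variant on engineered cells, probably because they carry less receptor. Each relies on an easy target to certify a test for a harder one.

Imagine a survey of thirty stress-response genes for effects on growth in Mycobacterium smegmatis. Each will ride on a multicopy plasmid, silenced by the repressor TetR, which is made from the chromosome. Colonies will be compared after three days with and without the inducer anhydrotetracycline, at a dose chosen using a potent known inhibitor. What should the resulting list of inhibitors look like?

With the potent inhibitor as its easy target, the list may well be too short. Genes that stop growth only when their protein is abundant can look just like harmless ones.

The parasite researcher can raise the dose, but here repression can persist despite more inducer or less repressor. The more sensitive test is to introduce each plasmid into bacteria without TetR and count colonies. Inhibitors give at least a thousandfold fewer than empty plasmid, while other genes cost up to roughly tenfold. Use equal DNA amounts, verify normal yields in uninduced TetR cells, and add to the list any gene that repeatedly causes a drop of a hundredfold or more.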